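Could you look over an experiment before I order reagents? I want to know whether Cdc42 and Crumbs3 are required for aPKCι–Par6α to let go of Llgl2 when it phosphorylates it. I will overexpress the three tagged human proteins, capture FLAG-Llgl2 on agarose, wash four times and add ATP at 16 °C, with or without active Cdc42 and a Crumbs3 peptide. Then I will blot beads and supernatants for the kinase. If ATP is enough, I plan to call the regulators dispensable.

Load the washed beads with ADP and Mg²⁺ before you add ATP. As planned, ATP alone will release most of the kinase within a few minutes, and the regulators will look dispensable. After ADP loading, neither ATP nor the regulator pair releases much alone, but together they give full release in about a quarter of an hour.

The complex probably holds ADP in cells and loses it during isolation, so ATP skips a slow ADP release step that the regulators speed up. It is also possible that added ADP just inhibits the kinase while the regulators loosen the complex separately. Loading is useful in either case.

1. Divide one bead preparation into three. Preload one portion with 10 μM ADP and 10 mM MgCl₂, and mock-load the other two.
2. Assign one mock-loaded portion to receive ADP at the same moment as ATP. Match its final ADP and ATP concentrations to those of the preloaded portion.
3. Give each portion 100 μM ATP at 16 °C, with or without 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide.
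4. Take a time course that includes 2.5 and 15 minutes, and blot both fractions. In a working assay, most kinase stays on the preloaded beads with ATP alone and leaves when the regulators are included.

If neither ADP treatment slows release, try loading for longer until ATP-only release stops falling, omitting later nucleotide-free washes and titrating the ADP:ATP ratio. These adjustments are unproven, so if they fail, look for other causes, such as a lost partner. If simultaneous ADP works as well as preloading, suspect ordinary competition with ATP.

If only preloading suppresses release and the regulators restore it, make preloading your standard. Conclude that the ADP-loaded, tagged complex needs the regulators for efficient release on beads at 16 °C.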